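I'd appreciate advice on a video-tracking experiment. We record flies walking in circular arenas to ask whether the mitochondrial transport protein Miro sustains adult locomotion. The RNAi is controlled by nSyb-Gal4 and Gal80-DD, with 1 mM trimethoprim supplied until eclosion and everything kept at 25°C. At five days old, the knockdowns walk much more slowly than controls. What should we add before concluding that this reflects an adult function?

Most people would run qPCR on newly eclosed heads and take normal transcript levels as proof of a clean start. However, non-neuronal tissue dilutes any neuronal knockdown. Early knockdown is likely here, because the drug alone cannot make Gal80-DD fully silence this driver at 25°C. Your tracker cannot distinguish a badly built nervous system from a failing one at a single age.

The main fix is to combine your 1 mM trimethoprim with an 18°C incubator, from setting the cross until adults appear roughly three weeks later. Only then switch to plain food and 25°C. Treat control-RNAi flies identically.

Start tracking on day 1, add a climbing test that day, and repeat both weekly. Immediate impairment suggests leak, whereas a widening gap after an equal start supports an adult role. Image axonal mitochondria too, in larvae from each drug and temperature combination and in young and older adults. This can reveal defects that reporters and eclosion counts miss.

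Run a small pilot first, since the regimen rests on experience with a single RNAi line.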